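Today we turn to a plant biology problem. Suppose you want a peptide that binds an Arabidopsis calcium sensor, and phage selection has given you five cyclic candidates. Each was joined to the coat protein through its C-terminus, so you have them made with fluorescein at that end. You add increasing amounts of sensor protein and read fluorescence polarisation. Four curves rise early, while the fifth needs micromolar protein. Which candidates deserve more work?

For now, all five do. Each curve describes a peptide carrying a dye. An end that tolerated phage may not tolerate fluorescein, which is chemically quite different, so a nanomolar binder can look micromolar. How often this happens is unknown, so check. Make each candidate with the dye at the other end, and also with no dye. Measure the dye-free versions by surface plasmon resonance or by competition against a labelled peptide, and rank on those affinities. Discard the fifth only if it still binds weakly with nothing attached.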